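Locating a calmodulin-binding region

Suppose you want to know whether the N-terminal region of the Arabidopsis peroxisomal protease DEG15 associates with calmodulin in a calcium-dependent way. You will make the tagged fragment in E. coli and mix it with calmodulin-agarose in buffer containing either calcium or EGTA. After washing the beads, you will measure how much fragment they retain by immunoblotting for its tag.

Choose controls according to what the experiment measures. Recombinant DEG15 needs special care when cleavage in a tube is offered as evidence of specific PTS2 presequence processing. The bacterial product reportedly matures the glyoxysomal malate dehydrogenase precursor, but so does an unrelated protease. Claims of that kind call for thiolase and citrate synthase precursors as well, with a positive control before any failure is interpreted.

Here the measurement is protein retained on beads. No precursor is present and no conclusion rests on proteolysis, so an ordinary pull-down answers the question.

Centrifuge the fragment to remove aggregates, save an input sample, and divide the rest equally between the calcium and EGTA buffers. Incubate each portion with calmodulin-agarose and, separately, with plain agarose. Include the tag alone to reveal any binding it contributes. Wash each sample in its own binding buffer, elute with EGTA, and blot the input, unbound, eluted and bead fractions.

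If the fragment is retained only on calmodulin beads in calcium, is released by EGTA, and the tag alone does not bind, score it as a calcium-dependent binder.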